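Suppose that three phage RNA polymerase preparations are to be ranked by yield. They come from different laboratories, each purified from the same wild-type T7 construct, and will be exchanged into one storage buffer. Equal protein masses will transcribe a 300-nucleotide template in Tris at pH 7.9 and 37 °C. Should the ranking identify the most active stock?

Several entrants face one inherited condition, which can handicap any whose optimum lies elsewhere. A DNA-based sensor, for example, can look dead at one temperature and respond at another, probably because its folding changes. Likewise, a polymerase mined from a phage genome may peak near pH 6.5 and be understated two- to sixfold in T7 buffer.

That distortion requires entrants with different optima. Here all three tubes contain the same enzyme, so the buffer puts them equally far from their best. Expect reproducible differences to reflect the quality of the preparations. Run replicates at pH 7.9 as planned, subtract the no-enzyme blank, and choose the stock that gives the most RNA per microgram of protein.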